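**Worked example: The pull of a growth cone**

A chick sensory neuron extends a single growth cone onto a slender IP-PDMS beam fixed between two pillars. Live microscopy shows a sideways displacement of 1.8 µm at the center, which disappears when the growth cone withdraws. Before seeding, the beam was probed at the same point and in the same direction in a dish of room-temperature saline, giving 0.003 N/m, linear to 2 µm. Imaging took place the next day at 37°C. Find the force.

Reporting 0.9 nN, after a reflexive division by six, would count the effect of liquid twice. That division is a provisional remedy for beams calibrated in air, which can be roughly six times stiffer than they are once immersed. This beam was probed in saline, so its softening had already occurred. Moving to warm medium for a day or two ordinarily changes little, although evidence across designs is limited and a repeat measurement in warm medium is the way to check.

Hooke's law therefore applies directly. Since 0.003 N/m equals 3 nN/µm,

F = kδ = 3 nN/µm × 1.8 µm = 5.4 nN.

The load is central, the displacement lies within the verified linear range, and the recoil indicates elastic bending.

An estimate from the modulus would not improve this answer. Calculations that neglect prestress can give only a third to an eighth of the true immersed stiffness, so they serve neither as substitutes for the measurement nor as sources of correction factors. The growth cone pulled with about 5 nN.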